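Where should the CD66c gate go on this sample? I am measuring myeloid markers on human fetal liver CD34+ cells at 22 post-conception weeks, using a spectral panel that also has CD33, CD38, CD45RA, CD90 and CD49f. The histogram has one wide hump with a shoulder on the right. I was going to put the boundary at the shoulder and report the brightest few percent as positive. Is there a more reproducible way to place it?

Use a fluorescence-minus-one control made from the same fetal cells, and be prepared for much of that hump to lie above it. Cutting at the shoulder assumes that most cells are negative, as you would expect in postnatal marrow. Liver CD34+ cells of this age express CD66c broadly, as they do CD33, so you could be reporting only the bright edge of a large positive population.

Prepare a control for each marker, with Fc blocking throughout. Adult blood mononuclear cells give a useful intensity comparison, but should not set the boundary. Report median intensity together with percent positive, since your distribution is continuous. If the whole hump shifts and you distrust it, inspect the unmixing, titrate the antibody and repeat with a different clone. The pattern has only been described qualitatively, so there is no target percentage to match.

Finally, display both markers against CD90 and CD49f within CD34+CD38−CD45RA− cells for each donor. Avoid excluding on either unless it spares nearly all phenotypic stem cells, and reserve the word "committed" for fractions you have tested functionally.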